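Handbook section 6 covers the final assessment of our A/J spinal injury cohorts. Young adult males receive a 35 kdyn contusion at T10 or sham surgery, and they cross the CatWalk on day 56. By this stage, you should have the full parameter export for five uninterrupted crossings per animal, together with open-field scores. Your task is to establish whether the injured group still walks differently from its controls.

1. Make girdle support primary and four-paw support secondary. Healthy A/J mice already have abnormal print positions and regularity indices near 50%, so those measures can miss injury.
2. Calculate girdle support as 100 × time on only both forepaws or only both hindpaws / time analyzed. Use time on all four for four-paw support. Both can reveal redistributed weight despite irregular stepping.
3. Compare mouse averages with concurrent A/J shams, because other strains' norms mislead. Test two-sided and adjust for speed, which alters support.
4. Confirm this ranking in a pilot, because the evidence is limited.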